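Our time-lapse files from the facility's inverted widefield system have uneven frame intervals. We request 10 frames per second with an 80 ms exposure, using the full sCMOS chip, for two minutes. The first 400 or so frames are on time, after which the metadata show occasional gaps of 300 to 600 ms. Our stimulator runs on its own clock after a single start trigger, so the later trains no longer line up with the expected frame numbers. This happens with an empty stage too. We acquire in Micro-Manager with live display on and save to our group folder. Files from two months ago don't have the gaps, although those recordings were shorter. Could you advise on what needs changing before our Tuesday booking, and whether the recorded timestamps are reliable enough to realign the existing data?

The likeliest cause is saving to your group folder, assuming it is on the network. A typical 2048 × 2048 chip produces about 84 MB/s at your settings, so a buffer could absorb the first 400 frames before slow writing causes stalls. Your shorter recordings may never have filled it.

For Tuesday, save to a local SSD as an image stack file, allowing 10 GB per run, and copy afterwards. Crop or bin if you can. Test for the full two minutes with an empty stage. If gaps persist, turn off live display, then ask the facility to check memory allocation and antivirus scanning.

Also set the interval to zero and the exposure to 100 ms, with slightly dimmer illumination, so the camera times itself at about 10 Hz. Ideally, record its exposure output and the stimulus pulses on one digitiser.

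The existing data are probably recoverable, but ElapsedTime-ms can reflect arrival at the computer rather than exposure, so use camera timestamps if available. Gaps followed by bunched timestamps suggest late delivery of evenly spaced frames, whereas a lasting offset suggests real pauses, as your shifted trains imply. Plot responses against recorded time, anchored to an early train. If late trains match the stimulator schedule within a frame, realign that way, excluding trials with gaps across the peak.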